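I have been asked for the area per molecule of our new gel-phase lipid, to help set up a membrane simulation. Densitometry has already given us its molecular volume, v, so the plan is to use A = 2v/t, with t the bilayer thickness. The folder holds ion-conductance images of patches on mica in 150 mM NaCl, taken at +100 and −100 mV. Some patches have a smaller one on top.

Everything rests on t, since doubling it would halve my area. I am tempted to average the two patch heights, but each includes the difference in pipette standoff between lipid and mica. Standoff has its maximum near neutral charge and drops in both directions, and swapping polarity roughly reflects that curve. A weakly charged lipid on mica would stay nanometres too tall in the average, and I would report impossibly tight packing.

The little upper patches are my way out. Lipid on the same lipid means equal charge and equal standoff. I'll level and align the images, then form h(−100) − h(+100). That map is nearly proportional to charge contrast, so the upper patches should disappear into the lower ones. If so, their step height is my t.

If they don't, I need AFM at about 100 pN, since a modelled standoff correction would only be an estimate. Either way, I'll propagate the uncertainty: a nanometre in five moves A by about a fifth. I'll also note that any interlayer water included in t lowers A.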